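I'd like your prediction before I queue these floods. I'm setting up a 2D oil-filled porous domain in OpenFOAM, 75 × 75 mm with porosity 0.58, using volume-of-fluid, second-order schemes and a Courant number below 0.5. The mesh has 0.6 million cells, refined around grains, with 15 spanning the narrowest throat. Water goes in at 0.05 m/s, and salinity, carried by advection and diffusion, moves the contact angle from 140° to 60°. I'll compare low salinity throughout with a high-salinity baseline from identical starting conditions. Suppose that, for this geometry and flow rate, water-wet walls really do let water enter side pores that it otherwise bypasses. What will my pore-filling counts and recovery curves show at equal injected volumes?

I first ask whether the mesh could manufacture or hide the difference. Both floods share it, but its errors need not cancel, because different contact angles produce different menisci and send water through different throats. Still, 15 cells across the narrowest throat should resolve flow resistance to within a few percent, roughly, and volume-of-fluid at this Courant number should conserve mass well. Changing from 140° to 60° moves the cosine from −0.77 to +0.5, reversing the sign of the wall's capillary contribution. Mesh error might flip a few marginal pores, but it is unlikely to erase that contrast.

Spurious interface currents and mesh-dependent contact-line slip also differ with angle. They are most troublesome in very slow floods. Assuming ordinary water viscosity and an interfacial tension near 0.03 N/m, I estimate a capillary number of roughly 0.002, where imposed flow should keep them secondary. That fairly high rate could weaken wettability effects in general, but you have specified that the effect exists at this rate.

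The other difference is that only the low-salinity case depends on the transported scalar to change its angle. If there were resident brine to flush out, the walls might switch after the front had passed. Here the domain starts oil-filled and the invading water is low-salinity from the outset, so the advancing contact line should see about 60°, with little lag.

I therefore expect the low-salinity flood to fill more side pores, bypass less oil and reach a higher recovery. Until the first breakthrough, the recovery curves should coincide, because each volume of incompressible water injected expels the same volume of oil, although the filling patterns will already differ. The high-salinity flood will probably break through earlier and flatten sooner, leaving the low-salinity curve above it at equal injected volumes. I would queue the runs and continue both well past breakthrough.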